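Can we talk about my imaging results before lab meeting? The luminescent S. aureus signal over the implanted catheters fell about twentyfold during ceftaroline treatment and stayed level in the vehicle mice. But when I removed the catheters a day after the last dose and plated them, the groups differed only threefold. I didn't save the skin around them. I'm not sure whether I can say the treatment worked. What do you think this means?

The treatment probably had a real but modest effect on the catheters, and I'd trust the counts for its size. Threefold is about half a log, so check its confidence interval before claiming a reduction.

There are three likely reasons for the gap, in this order:

- Light reports metabolic activity, so stressed or dormant biofilm cells can go dim and still form colonies.
- The camera also sees bacteria in surrounding tissue, where ceftaroline may have killed more effectively. Without the skin, you can't confirm that.
- Survivors may have regrown during the day off treatment, since mice clear ceftaroline quickly.

Before the meeting, plot each mouse's last signal against its CFU. If those images were taken at harvest, less light per CFU in treated mice supports the first two explanations, while a rebound since the last dose suggests recovery or regrowth. If you kept the plates, image them to check for reporter loss.

Next time, image at the last dose and at harvest, then image the removed catheter and open pocket separately and plate both catheter and tissue. Add a pretreatment group to distinguish killing from growth inhibition. If your catheters are intact pieces under the skin, host tissue can plug the lumen and may shelter bacteria from the drug. You can check by including pieces split lengthwise before inoculation and placed open side down against the tissue.

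For now, I'd say, "Ceftaroline reduced bioluminescence about twentyfold, but catheter counts were only threefold below vehicle, and the catheters remained colonised. Tissue burden wasn't measured."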